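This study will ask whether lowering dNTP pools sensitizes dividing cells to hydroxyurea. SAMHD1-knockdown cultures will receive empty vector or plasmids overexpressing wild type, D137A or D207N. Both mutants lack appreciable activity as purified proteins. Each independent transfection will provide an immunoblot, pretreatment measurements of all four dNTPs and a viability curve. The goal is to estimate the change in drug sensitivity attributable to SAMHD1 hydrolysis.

The primary contrast will be wild type against the catalytic mutant D207N at matched expression. The two mutants will not be combined into one inactive group. D137A is an allosteric mutant and can still lower dNTPs when overexpressed, so including it in the reference group could hide part of the effect.

Before examining viability, we will calculate retained depletion for each nucleotide as R = (empty vector − mutant) / (empty vector − wild type). Confidence intervals will be based on independent transfections, and each mutant will be compared with both vector and wild type. D207N must lie near zero to serve as the null.

D137A is expected to fall between zero and one and will be analyzed separately. Because the supporting evidence is narrow and reports conflict, we will assume no particular value and will verify the ranking with a second dNTP assay. If its R exceeds zero, we will titrate expression downward and repeat in knockout cells to test for contributions from abundance and endogenous subunits.

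Drug sensitivity will then be interpreted against measured pools, without treating R as a catalytic rate.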